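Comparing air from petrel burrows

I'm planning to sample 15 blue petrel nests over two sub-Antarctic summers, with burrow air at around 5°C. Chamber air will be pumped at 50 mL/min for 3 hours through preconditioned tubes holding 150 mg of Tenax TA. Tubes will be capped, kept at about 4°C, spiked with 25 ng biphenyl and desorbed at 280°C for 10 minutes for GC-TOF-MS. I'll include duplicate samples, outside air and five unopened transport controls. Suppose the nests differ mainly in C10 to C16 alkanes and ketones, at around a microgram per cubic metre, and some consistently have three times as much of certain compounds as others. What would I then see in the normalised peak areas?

Pumping at 50 mL/min for 180 minutes collects 9 L of air. A compound at one microgram per cubic metre therefore supplies about 9 ng, and a threefold higher level supplies 27 ng. Both are comfortably measurable by thermal desorption GC-TOF-MS and well matched to the 25 ng biphenyl spike.

The first possible loss is breakthrough. The sample amounts to 60 L per gram of Tenax, whereas retention volumes for C10 and heavier alkanes and ketones are roughly a thousand litres per gram or more at room temperature, and higher at 5°C. Retention would have to be over tenfold worse to matter. Nanogram loads will not saturate the bed, and damp air has little effect on this hydrophobic polymer. Very light volatiles may escape, but they are not the compounds that distinguish these nests. The target compounds should also remain in cold, capped tubes and desorb efficiently at 280°C.

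A second concern is dilution, since the withdrawn air is replaced through the entrance. The flow is gentle, however, and nest material and soil should replenish these readily sorbed compounds. Absolute levels may fall somewhat, but erasing the contrast would require the richer nests to be consistently diluted about three times as much, which is unlikely.

The biphenyl-normalised areas should therefore be about three times higher for the affected compounds in the richer nests, with duplicates lying much closer together and other compounds remaining similar. For equal detector response, 9 and 27 ng would give ratios of about 0.36 and 1.1. Actual values will depend on each compound's response factor, but that cancels when the same compound is compared between nests, leaving the roughly threefold difference once background in the controls is accounted for.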